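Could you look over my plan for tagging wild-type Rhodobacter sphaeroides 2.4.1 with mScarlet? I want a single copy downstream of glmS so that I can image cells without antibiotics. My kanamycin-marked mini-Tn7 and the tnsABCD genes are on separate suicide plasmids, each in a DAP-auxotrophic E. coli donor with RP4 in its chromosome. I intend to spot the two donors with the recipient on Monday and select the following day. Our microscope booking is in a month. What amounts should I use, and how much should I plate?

The detail that matters is your recipient. In wild-type R. sphaeroides, a mating with only those two donors can produce no integrants, although both encode transfer functions. Add a fourth strain carrying an RP4 helper plasmid such as pEVS104. Nobody knows why the extra helper improves recovery, but it belongs in Monday's mating. Use a DAP-auxotrophic host so that you can remove it, especially as pEVS104 itself confers kanamycin resistance.

1. Wash all four cultures and bring each to OD600 3.
2. Combine 1 mL Rhodobacter with 200 µL transposase donor, 400 µL transposon donor and 400 µL helper. Prepare several tubes.
3. Spin at 4,000 × g and spot on agar containing DAP and no antibiotic. Incubate at 30°C, some for four hours and some overnight. These conditions are borrowed from Novosphingobium and may need adjusting.
4. Recover each spot in 1 mL. Spread dilutions and all the concentrated remainder on Sistrom's medium with kanamycin and no DAP.
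5. Count recipients on the same medium without kanamycin. Resistant CFU divided by total recipient CFU is your frequency. Expect few colonies until you have measured it.

With your booking so close, start a second route this week. Introduce a replicating pBBR1 plasmid constitutively expressing tnsABCD into the recipient. Grow that strain under selection, for example 25 µg/mL spectinomycin if that is the plasmid's marker, and then mate in the transposon. This substantially improves recovery, probably because transient transposase expression is limiting. To remove the plasmid, grow integrants without selection for a day and patch twenty. Roughly a third should have lost it.

Before imaging, verify the glmS junction by PCR, measure fluorescence, and compare growth with the parent in your imaging medium. Check that mScarlet is driven by a near-consensus σ70 promoter, since the E. coli lac promoter is reportedly silent in this host.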